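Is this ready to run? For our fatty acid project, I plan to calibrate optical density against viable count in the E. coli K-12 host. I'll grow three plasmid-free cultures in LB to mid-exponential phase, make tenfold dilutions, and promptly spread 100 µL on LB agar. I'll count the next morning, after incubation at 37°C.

You are reading once, at a set time, which underestimates anything that develops more slowly than the schedule assumes. Latex films tested straight after wetting, for instance, show too little bound water, probably because it hasn't had time to soak in.

On plates, that problem needs cells that are slow to resume growth. Fatty acid overproducers, probably injured by their product, can take about five days to finish forming colonies. They need counting to a plateau, since a slower strain may actually survive better.

Your cultures, however, are the host alone, growing exponentially with no production plasmid. There is no product stress to recover from, and healthy K-12 forms colonies overnight on LB. Run it as written, and use the plates showing 30–300 colonies next morning.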